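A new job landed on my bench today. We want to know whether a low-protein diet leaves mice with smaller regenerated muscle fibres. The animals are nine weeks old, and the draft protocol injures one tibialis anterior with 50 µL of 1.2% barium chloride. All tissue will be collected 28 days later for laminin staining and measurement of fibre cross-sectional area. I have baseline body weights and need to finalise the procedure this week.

Injection volume would worry me if we were sorting satellite cells or timing their first division within two days of injury. In that window, 50 µL kills many more of them than 10 µL does and makes the survivors divide later, so the smaller volume is preferable.

Our only collection is on day 28, however. Proliferation is similar between those volumes by about day four, and satellite cell behaviour is similar at a month. What I need most is complete fibre damage, since a small injection could leave patches that never had to regenerate. I will keep the 50 µL and proceed as usual.

1. I will randomise the mice to the diets, balancing sex and starting weight, and code the samples so that I can measure them blind.
2. Under anaesthesia and with analgesia, I will inject 50 µL of 1.2% barium chloride through a 30-gauge needle. I will deliver it slowly along the muscle's long axis while withdrawing, then pause before exiting to limit leakage.
3. I will leave the opposite leg uninjured, which will show whether the diet changes fibre size by itself, and monitor weight and recovery.
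4. On day 28, I will collect, weigh and freeze both muscles, then cut transverse sections at several matched levels.
5. I will stain for laminin and nuclei. Central nuclei identify regenerated fibres, so their distribution will tell me whether the injury covered the muscle.
6. I will measure the areas of centrally nucleated fibres on the injured side and ordinary fibres on the other, then compare diets with each mouse counted as one replicate.

The draft dose suits the question, and I can book the procedure room.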